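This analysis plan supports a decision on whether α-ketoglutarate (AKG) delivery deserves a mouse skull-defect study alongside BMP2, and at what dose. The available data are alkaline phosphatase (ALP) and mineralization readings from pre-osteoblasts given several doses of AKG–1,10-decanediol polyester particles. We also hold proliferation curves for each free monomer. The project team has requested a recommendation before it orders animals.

We will first separate AKG's effect from the formulation's. Each AKG is released with one diol, and decanediol particles can suppress differentiation and intensify macrophage inflammation. Simply fitting the existing doses could therefore lead us to abandon AKG wrongly.

1. Before deciding, we will add particles made with better-tolerated 1,8-octanediol, polymerized 1:1 with AKG for 36 hours at 120 °C under vacuum. Large and small particles will be titrated separately, as smaller ones usually need less.
2. Diol-only controls will match maximum exposure, calculated in mM as µg/mL of particles divided by 256 for octanediol or 284 for decanediol. Monomer tolerance will not establish safety, since engulfment may concentrate exposure.
3. A candidate will advance only if ALP and mineralization exceed untreated, diol-only and size-matched PLGA controls. It must also leave macrophage cytokines essentially no higher, with and without lipopolysaccharide.
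4. The best passing formulation will enter an animal dose-finding pilot, compared against BMP2 alone.

Support for the diol ranking is limited to small culture experiments. We will assume neither an anti-inflammatory benefit nor repair by particles alone.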